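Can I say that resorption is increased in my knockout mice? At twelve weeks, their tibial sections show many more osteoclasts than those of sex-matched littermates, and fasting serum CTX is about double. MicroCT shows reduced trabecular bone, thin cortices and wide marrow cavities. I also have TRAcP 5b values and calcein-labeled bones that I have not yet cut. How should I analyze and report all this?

Yes, report increased resorption, and read your CTX in the ordinary way.

High CTX becomes treacherous when a mouse has dense bones together with plentiful osteoclasts. There, an enlarged bone surface probably carries so many poorly functioning cells that the marker rises even though bone is not being cleared. Dividing by TRAcP 5b cannot be trusted to fix it, and such lines need a direct resorption assay, from spleen cells if bone has filled the marrow. Your mice have less bone and wide cavities. The scans, cell counts and serum all agree that bone is being removed.

I would proceed as follows.

1. Confirm that both genotypes were bled at the same time of day after the same fast, because feeding and daily rhythm affect CTX.
2. Check that duplicate wells agree and that the readings fall within the standard curve. Dilute and rerun any that are too high.
3. Average the duplicates to get one value per mouse. Report the knockout/control ratio with its confidence interval, accounting for sex and litter.
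4. Score osteoclast number and osteoclast surface per bone surface, blind to genotype. Present TRAcP 5b alongside them as support for cell number.
5. Report trabecular bone volume fraction and cortical thickness from matching regions in all animals.
6. Cut the calcein-labeled bones and calculate the formation rate. This tells you whether reduced formation adds to the deficit or whether formation has risen without keeping pace.

If those checks hold, write that the knockouts have low bone mass with more osteoclasts and increased overall resorption. You do not need cultures to support that sentence. They would become useful if you later wanted to claim that each osteoclast works harder, or that the effect is intrinsic to those cells.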